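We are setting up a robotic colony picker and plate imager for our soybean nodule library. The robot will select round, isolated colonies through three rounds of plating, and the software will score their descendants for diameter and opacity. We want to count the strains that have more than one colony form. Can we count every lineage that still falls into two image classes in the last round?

Two image classes can arise from one variable strain or from two bacteria sharing the picked colony. Soybean isolates can keep such partners through single-colony purification and even nodule passage. A round outline cannot tell your robot how many cells founded a colony, so flag those lineages as suspected mixtures.

At the bench, find a dilute sodium deoxycholate concentration that both classes survive, since killing one would look like purification. Restreak part of a flagged colony, and divide the remainder between buffer with and without deoxycholate. Vortex at the highest setting for five minutes. The detergent procedure has resolved stubborn cultures, and the second tube addresses the open question of whether shaking suffices.

Plate dilutions and keep imaging for at least a week. Repick several colonies per class, check their descendants, and compare BOX-PCR fingerprints.

Register true-breeding, clearly different genotypes as separate organisms. Mark stable, matching types as likely variants, and lineages that still split as unresolved. Count a strain as dimorphic only when both forms descend from a microscopically verified single cell and match genetically.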